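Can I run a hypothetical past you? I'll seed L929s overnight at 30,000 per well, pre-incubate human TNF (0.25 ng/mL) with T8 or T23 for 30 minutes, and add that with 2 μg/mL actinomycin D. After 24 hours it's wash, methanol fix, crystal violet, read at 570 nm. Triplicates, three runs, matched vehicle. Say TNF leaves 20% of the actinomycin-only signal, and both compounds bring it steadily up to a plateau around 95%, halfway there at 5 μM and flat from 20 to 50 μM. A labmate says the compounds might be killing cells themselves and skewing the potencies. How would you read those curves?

Crystal violet works on adherent cells that detach when they die, so that the stain left after washing tracks survivors. L929 cells treated with TNF and actinomycin D are the classic material for it. Actinomycin also largely stops proliferation, so your compounds are unlikely to be making up for dead cells by stimulating growth.

Your labmate's concern is reasonable in principle, but killing would lower the signal. If it mattered, you would expect a low plateau or a downturn at high doses. You instead reach 95% of the actinomycin-only control and stay there from 20 to 50 μM, with actinomycin present. Even complete protection leaves room for only about 5% cell loss, and there should be less at 5 μM. Attributing that whole shortfall to toxicity would move the half-protection level from 57.5% to 60%, shifting the midpoint by roughly 15% or less for an ordinary slope. Rising toxicity and rising protection would have to cancel improbably well to hide anything larger.

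The stain also relies on nothing else in the well holding dye. Precipitated compound might, but it would have to survive washing and methanol and supply most of the signal. It should also keep increasing with dose, whereas both of your curves level off just below the control value. That makes it a poor explanation. A look down the microscope and compound-plus-actinomycin wells without TNF would be easy confirmation.

I would read the curves as nearly complete protection from TNF-induced death, with an EC50 of about 5 μM for each compound and no sign of meaningful toxicity up to 50 μM under these conditions. That is a cellular potency at this TNF dose. Whether they act on TNF itself, its receptor or the downstream death pathway is a separate question.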